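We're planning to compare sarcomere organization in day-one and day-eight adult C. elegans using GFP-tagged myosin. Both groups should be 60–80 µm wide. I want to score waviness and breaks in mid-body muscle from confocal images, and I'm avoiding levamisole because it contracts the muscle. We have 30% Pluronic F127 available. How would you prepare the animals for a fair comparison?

Flatten both groups in gel with 30 µm spacers, or movement could masquerade as disordered muscle. Adults crawl roughly 100 µm in five seconds in set F127, and about 25 µm with 40 µm spacers.

Store 30 µm polystyrene beads in 30% w/v F127 at 4°C. With the worms in 10 µL of buffer on a slide, put suspension around the drop and on a coverslip. Press evenly onto a single bead layer within two minutes, and let it set at room temperature. Image for about ten minutes, then lift the glass and dissolve the gel in buffer.

Can you count on sharp striations? You can expect mid-body and tail motion of only 1–2 µm per five seconds, with a moving nose. That remainder could still blur your finest detail, and results aren't uniform across labs. Take brief time-lapses at both ages, with and without compression, and compare movement per acquisition with the narrowest band you score. Pick a scan fast enough for both ages and use it throughout.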